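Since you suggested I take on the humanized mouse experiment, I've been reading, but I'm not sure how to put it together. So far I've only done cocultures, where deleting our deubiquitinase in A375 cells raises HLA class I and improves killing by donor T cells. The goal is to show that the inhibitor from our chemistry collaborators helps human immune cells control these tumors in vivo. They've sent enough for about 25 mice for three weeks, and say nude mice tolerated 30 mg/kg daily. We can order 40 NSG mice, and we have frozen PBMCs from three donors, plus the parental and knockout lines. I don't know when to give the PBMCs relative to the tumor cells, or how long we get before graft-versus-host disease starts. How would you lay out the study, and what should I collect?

I'd implant tumors first and give PBMCs about five days later. T cells expand over two to three weeks, and graft-versus-host disease usually appears around weeks three to five.

1. Use four PBMC groups: parental (eight per group) and knockout (six), each with vehicle or inhibitor. Treated knockouts test whether the drug acts through the tumor's enzyme. Give the remaining 12 mice parental tumors without PBMCs, split between vehicle and drug, to test immune dependence. That puts 20 mice on drug.
2. Balance two donors across the PBMC groups, choosing those with the best coculture killing and about 200 million cells available.
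3. Implant 2 million cells subcutaneously, then give 10 million viable PBMCs intravenously.
4. Randomize within donor at 50 to 100 mm³ and dose 30 mg/kg daily for 21 days, using your collaborators' route and vehicle. Watch early tolerability, since NSG mice may differ.
5. Measure tumors blind three times weekly, weigh daily, score graft-versus-host disease, and count human CD45 and CD3 cells in blood weekly. Predefine humane endpoints and engraftment criteria, without excluding drug-induced drops.
6. Harvest together, a few hours after the last dose. Collect tumor for HLA class I, human CD45 and CD8 cells per mg, granzyme B and histology, plus spleen, plasma and frozen tumor for engraftment, exposure and target engagement.

The inhibitor also reaches leukocytes, so it could slow tumors while reducing infiltration, even at a tolerated dose. This varies by compound and model, so check that its benefit needs PBMCs and that infiltration moves the same way as in knockouts.

Before ordering, confirm that the inhibitor spares dividing donor T cells and raises HLA in parental cells without raising it further in knockouts. A375 grows quickly, so be ready to harvest early.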